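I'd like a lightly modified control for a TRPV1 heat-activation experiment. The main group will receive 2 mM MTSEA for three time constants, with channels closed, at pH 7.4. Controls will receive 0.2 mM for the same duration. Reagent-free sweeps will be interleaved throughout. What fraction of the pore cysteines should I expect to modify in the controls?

Rundown would be most people's worry, but your interleaved sweeps let you correct for it. The harder issue is extrapolating downward from a generous dose, because removing an excess changes little. A mildly impaired bacterium can kill injected insects as reliably as its parent, probably because the inoculum is still more than enough.

Your diluted reagent may also be ample. Proportional scaling predicts about a quarter modified, but you could get three quarters or more, losing most of your contrast.

That estimate rests on just one TRPV1 site, where millimolar modification approaches saturation and tenfold less active reagent roughly halves the rate. A slow conformational step seems to be limiting, so raising thiolate reactivity through pH needn't raise the rate either. Measure time constants at 2 and 0.1 mM, at every pH you might use, fit them against inverse concentration allowing a nonzero intercept, and choose the control dose from that line.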